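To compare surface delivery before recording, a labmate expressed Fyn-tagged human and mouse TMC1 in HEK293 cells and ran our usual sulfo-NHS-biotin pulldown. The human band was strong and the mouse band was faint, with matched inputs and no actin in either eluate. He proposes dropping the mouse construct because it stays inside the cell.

Dropping it could discard a channel that reaches the surface. Tagged mouse TMC1 biotinylates poorly even there, probably because its outer lysines are inaccessible, although that explanation is untested. Labeling must be validated for each exact construct, which input and actin controls cannot do. He should instead collect confocal images with EGFP-CAAX and measure the proportion of above-threshold marker intensity in pixels also positive for TMC1. If this overlap and a blot of isolated plasma membranes both clearly exceed an ER-retained control, he should keep the mouse construct.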